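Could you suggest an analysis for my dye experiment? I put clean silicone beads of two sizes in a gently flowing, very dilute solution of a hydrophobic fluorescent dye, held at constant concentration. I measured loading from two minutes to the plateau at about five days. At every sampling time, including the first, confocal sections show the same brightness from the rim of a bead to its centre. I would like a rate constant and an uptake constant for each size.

The standard single exponential is appropriate for these beads. It becomes misleading when diffusion within a polymer is slow enough that concentration layers take minutes or hours to develop. That produces an early surge, which pushes the fitted rate constant upward.

Your confocal sections rule that out. The dye is already evenly spread at two minutes, whereas filling takes days. The interior therefore keeps pace with whatever arrives, and delivery to the bead sets the rate.

Fit q = qe[1 − exp(−kt)] to each replicate by nonlinear least squares, leaving the plateau qe and rate constant k free and letting the curve pass through zero. Give the residuals their routine inspection. Next calculate the partition coefficient K = qe/Cw, expressing both the loading and the water concentration Cw per unit mass. The uptake constant is ku = K·k.

Report k, K and ku with confidence intervals for each size. State the flow conditions too, and keep them matched between sizes, since transport through the surrounding water affects these rates.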